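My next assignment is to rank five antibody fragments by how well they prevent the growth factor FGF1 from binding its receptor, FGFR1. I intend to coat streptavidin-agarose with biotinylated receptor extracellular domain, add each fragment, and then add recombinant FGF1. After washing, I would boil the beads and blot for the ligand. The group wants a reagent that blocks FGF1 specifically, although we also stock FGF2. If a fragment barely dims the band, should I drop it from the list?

I should measure FGF1 retention on empty resin before rejecting any fragment. Recombinant FGF1 binds strongly to streptavidin-agarose itself, and boiling puts bead-bound and receptor-bound ligand into the same band. A fragment could block the receptor completely and still leave plenty of signal, so I might discard the best one.

These are the steps I need.

1. I will incubate FGF1 with equal volumes of empty and receptor-coated resin, using the dose, time and washes intended for the screen. I will run FGF2 through the same pair separately.
2. I will blot the eluates beside known fractions of each input, keeping the exposures within the linear range. The question is whether empty resin holds far less ligand than coated resin.
3. If FGF1 passes, I can use it. If it sticks, FGF2 is the ordinary alternative for testing FGFR1 binding. But blocking FGF2 would not demonstrate blocking FGF1, so here it can only help show that my coated receptor is active.
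4. Because FGF1 is essential, I will then try a different blocking agent, different washes or another support. None is a proven remedy, and the reason for the sticking is unknown, so every change gets a fresh comparison of empty and coated beads. I also need the receptor-dependent signal to survive the change.
5. Once I have suitable conditions, I will test each fragment on both coated and empty resin. I will include a no-fragment pair and an irrelevant fragment, and blot for receptor as well as ligand.
6. For each condition, I will calculate S = (FGF1 on coated resin − FGF1 on matching empty resin) ÷ captured receptor. Percent inhibition is 100 × (1 − S with fragment ÷ S without fragment).
7. I will titrate FGF1 downward, since a saturating dose can conceal competition, and compare the fragments over a range of concentrations.

Subtraction alone will not rescue the screen if it leaves a small difference between two large, noisy bands. I will rank the fragments only under conditions where bead background is far below the uninhibited receptor signal.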